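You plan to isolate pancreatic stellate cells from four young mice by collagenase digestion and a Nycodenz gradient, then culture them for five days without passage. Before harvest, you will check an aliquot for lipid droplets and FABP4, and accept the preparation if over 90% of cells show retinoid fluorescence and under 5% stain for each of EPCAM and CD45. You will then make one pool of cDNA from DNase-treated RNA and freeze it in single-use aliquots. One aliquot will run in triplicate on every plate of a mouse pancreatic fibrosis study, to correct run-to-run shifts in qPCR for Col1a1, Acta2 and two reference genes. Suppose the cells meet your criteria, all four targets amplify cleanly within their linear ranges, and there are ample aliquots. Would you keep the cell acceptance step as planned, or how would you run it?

An inter-run calibrator has to put the same amount of each template on every plate. If its Col1a1 signal comes up half a cycle late one day, I need to be able to blame the run. A single pool frozen in single-use aliquots gives me that, and having ample aliquots means I will not have to bridge to a second preparation midway through the study.

The cells will not represent every fibroblast in a fibrotic pancreas. Nycodenz flotation favors buoyant, lipid-rich stellate cells, and checking for retinoid and droplets largely confirms the property I selected for. Lipid-poor fibroblasts will be underrepresented, and five days on plastic will start to activate the cells I do recover. Both facts would matter if I were using the pool as a biological baseline. Here they only set the amounts of Col1a1 and Acta2 in the tube, and those fixed amounts cancel when I compare plates. The same holds for a few epithelial cells or leukocytes, and for differences among the four mice.

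Composition could hurt me if the cells expressed so little Col1a1 or Acta2 that the calibrator became noisy, since that noise would pass into every corrected sample. Clean amplification of all four targets within their linear ranges answers that concern. DNase treatment limits genomic signal, triplicates expose a stray pipetting error, and single use avoids repeated thawing. The pool cannot correct differences in extraction or reverse transcription among study samples, but those are the job of the reference genes.

Would a stricter acceptance step improve anything? More markers or sorting would consume cells and describe them better without making the aliquots any more alike. The existing check is already more than a calibrator strictly needs, but it takes only a small sample and documents what the material is. The cells have passed it, and the cDNA performs as required. I am confident in keeping the step as planned, and I would make the pool and start running plates.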